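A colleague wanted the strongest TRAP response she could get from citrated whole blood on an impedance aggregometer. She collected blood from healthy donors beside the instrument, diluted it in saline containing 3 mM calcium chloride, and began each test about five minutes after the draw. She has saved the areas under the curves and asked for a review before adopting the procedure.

These curves come from blood that has had almost no rest, which changes how it responds to the diluent. Added calcium raises aggregation in rested samples, yet at five minutes it yields only about 70% of its eventual TRAP response. Saline alone is already at full strength and seems to give more. She should either keep her timing and use plain 154 mM NaCl, or keep the calcium and wait 30–120 minutes. Because the reversal is not firmly established, she should compare both diluents on several donors' split samples at five and 30 minutes.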